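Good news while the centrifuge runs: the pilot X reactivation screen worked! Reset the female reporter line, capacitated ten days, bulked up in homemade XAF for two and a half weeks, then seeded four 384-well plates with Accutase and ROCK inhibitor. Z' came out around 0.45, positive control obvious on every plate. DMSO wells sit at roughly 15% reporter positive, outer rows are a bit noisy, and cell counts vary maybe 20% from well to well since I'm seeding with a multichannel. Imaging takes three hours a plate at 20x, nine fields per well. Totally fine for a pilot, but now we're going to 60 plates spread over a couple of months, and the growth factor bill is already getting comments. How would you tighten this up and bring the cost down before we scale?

Nice pilot! I'd tackle the 15% DMSO background first. It probably means X inactivation is eroding in XAF, or was never complete. Expand freshly capacitated cells in E8 instead, since XIST can disappear within two months in XAF. E8 tends to slow erosion but won't reverse it.

Lines may differ, so split one batch between both media. Compare reporter signal, XIST clouds and H3K27me3 domains just after capacitation and after expansion, using reporter-free cells to check your threshold. If background rises in E8 too, shorten expansion. If it starts high, try longer capacitation or sort reporter-negative cells.

Then freeze one large, early bank and thaw for each batch at a fixed interval before screening. At 2,000 cells per well you need about 46 million, so bank double that. Test one thaw first, rechecking Z' in E8, and reject batches whose baseline climbs.

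Shorter expansion also cuts the growth factor bill. E8 needs no activin or XAV939 but uses TGFβ and more FGF2, so price up making your own. Buy single bulk lots, and try half-strength growth factors on one plate, checking identity markers, background and Z'. Thermostable FGF2 may save feeds.

Borrow a bulk dispenser, keep the suspension mixed, and rest plates for 20 minutes before incubating. Use breathable seals, and fill the outer wells with PBS if they stay noisy. Aim for Z' above 0.5, and flag wells with low counts, since toxicity can mimic hits.

Finally, reanalyse the pilot using three or four fields. If Z' holds, try one or two at 10x, which should cut your 180 imaging hours to around 40.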